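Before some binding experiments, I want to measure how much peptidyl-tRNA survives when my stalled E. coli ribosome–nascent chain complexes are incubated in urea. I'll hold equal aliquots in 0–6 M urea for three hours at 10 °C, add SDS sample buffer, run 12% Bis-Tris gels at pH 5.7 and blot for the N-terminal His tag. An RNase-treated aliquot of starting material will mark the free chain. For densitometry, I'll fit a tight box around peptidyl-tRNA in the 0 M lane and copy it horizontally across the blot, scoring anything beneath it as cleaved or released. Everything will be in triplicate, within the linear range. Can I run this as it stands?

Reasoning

Will the linkage survive the procedure itself? I expect so. The ester is vulnerable to alkali and heat, and the cold incubation and acidic gel both protect it. Does carbamylation matter? Little cyanate forms in fresh urea over three cold hours. Will the tag report both species? Yes, it sits at the end away from the tRNA.

So the usual expectation is simple. Intact material stays in one position, and released chain drops to the RNase marker. But could intact material leave the box? I have to ask what sets its mobility. Roughly 25 kDa of this conjugate is RNA. SDS unfolds protein well, but it does not reliably remove RNA base pairing. Urea disrupts that structure and loosens the ribosome around it. Samples from different urea concentrations may therefore enter the gel in different conformations. They also differ in density and composition, which can alter stacking.

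Wouldn't the tRNA refold once it leaves the urea behind? Much of it might. That makes me unsure of the size or direction of any shift. Yet a tight box needs only a small displacement to lose signal. The error would track urea concentration and look like a convincing decay curve. Triplicates would reproduce it, and linear detection would not correct it.

Could a lower band also be real damage? Yes. Urea can unmask ribonuclease activity carried with E. coli ribosomes, leaving chains attached to shortened tRNA. The free chain marker cannot distinguish these from displaced intact material.

I would keep the incubation and gels, but change the scoring. I consider a shift a credible risk, though far from certain. Follow the peptidyl-tRNA band in each lane and divide its signal by that lane's total His signal. Also run a time zero sample for each urea concentration, quenched in SDS immediately after mixing. Those lanes give the best reference for where intact material runs. Count loss against them.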